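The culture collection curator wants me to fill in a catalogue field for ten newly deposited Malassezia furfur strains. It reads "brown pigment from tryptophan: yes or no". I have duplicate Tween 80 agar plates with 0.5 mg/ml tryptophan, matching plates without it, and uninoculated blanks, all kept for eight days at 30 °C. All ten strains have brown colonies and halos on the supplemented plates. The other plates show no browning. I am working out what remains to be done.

This medium makes me pause, because at this dose it can leave a perfectly capable strain looking pale. Browning responds to carbon and inorganic sulfur supply as well as nitrogen, and strains differ in how they cope. If I had a cream colony here, I would try peptone-free mDixon and a glucose medium containing sulfate before typing "no".

But all ten turned brown. The error I am thinking of hides pigment, and none of these strains has had its pigment hidden. The field asks only whether they can make it, so another base could not overturn any answer. I can use the plates I have.

I will begin by matching the plate labels to the accession numbers and checking that each culture looks pure, since a contaminant could supply colour of its own. Then I will look over the uninoculated blanks once more to confirm that the agar did not darken by itself in the incubator.

After that I will put each strain's supplemented plates beside its tryptophan-free plate on a white background. I will inspect the colony and the surrounding agar, as pigment collects in both, and confirm that the duplicates agree. Browning that appears only with cells and tryptophan together is exactly what the curator is asking about.

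I will photograph each set under the same lighting and enter "yes" for all ten. In the comments I will record Tween 80 agar, 0.5 mg/ml tryptophan, 30 °C and eight days, so that anyone ordering a strain can repeat the observation. I will attach the photographs to the records.

The entries need no grading of shade, and they make no claim about individual indoles or behaviour on skin. There is nothing to replate, and I can return the completed records to the curator today.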